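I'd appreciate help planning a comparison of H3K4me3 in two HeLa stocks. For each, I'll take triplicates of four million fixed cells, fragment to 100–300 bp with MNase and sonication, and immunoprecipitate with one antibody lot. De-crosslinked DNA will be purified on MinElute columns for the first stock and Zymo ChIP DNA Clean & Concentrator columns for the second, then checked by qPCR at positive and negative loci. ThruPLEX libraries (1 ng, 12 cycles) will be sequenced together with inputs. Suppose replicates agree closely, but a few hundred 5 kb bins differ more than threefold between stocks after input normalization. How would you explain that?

The most likely explanation is that the two stocks really differ in H3K4me3 at those loci. HeLa cultures maintained separately diverge genetically and epigenetically, and a few hundred changed bins, among the tens of thousands that carry this mark, is quite plausible.

The purification kit does track with stock, so could it be responsible? It would have to recover particular genomic regions threefold differently. Both kits are silica columns that recover 100–300 bp DNA well, with little sequence preference, and their differences lie mainly in overall yield and very short fragments. Starting each library from 1 ng evens out yield, and any slight recovery bias should also appear in the matching input. The columns are not a credible source of large, localized changes.

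Input normalization also largely accounts for copy number, while the shared antibody lot, joint sequencing and close replicates argue against technical noise. I would map the bins to promoters, expecting many to mark genes that are active in one stock and weakly expressed or silenced in the other.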